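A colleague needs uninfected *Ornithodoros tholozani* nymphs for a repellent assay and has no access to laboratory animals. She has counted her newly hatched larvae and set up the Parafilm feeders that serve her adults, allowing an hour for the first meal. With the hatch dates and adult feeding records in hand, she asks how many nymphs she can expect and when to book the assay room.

The usual forecast applies adult membrane feeding rates to larvae, but these larvae seem too small to attach, so she may get hardly any nymphs. She should feed them by immersion, which most survive. At 14–32 days after hatching, they go five to a tube into 100 µL of heparinized bovine blood, overnight at 35°C. She should then wash them in phosphate-buffered saline, dry them and house the engorged ones singly. The best duration is unsettled, so she should time a few tubes and base her booking on how many larvae actually moult.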